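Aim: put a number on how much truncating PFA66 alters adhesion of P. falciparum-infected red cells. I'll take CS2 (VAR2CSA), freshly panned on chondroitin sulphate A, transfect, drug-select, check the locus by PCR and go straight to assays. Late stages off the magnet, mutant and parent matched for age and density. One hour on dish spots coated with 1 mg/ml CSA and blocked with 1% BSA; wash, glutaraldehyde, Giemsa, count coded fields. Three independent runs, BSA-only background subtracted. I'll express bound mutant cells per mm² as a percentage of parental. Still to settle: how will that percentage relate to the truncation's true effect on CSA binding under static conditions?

If the percentage were wrong despite correct PCR and clean BSA spots, the likeliest hidden step would be the weeks between panning and assay. Transfectants pass through a bottleneck, and any that switch away from var2csa would lose binding regardless of PFA66. However, var2csa expression is unusually stable in CS2, and fresh panning means nearly all founders should express it. As a rough illustration, losing 0.2 to 0.5% per cycle for 30 cycles would cost 6 to 14% of binders, partly cancelled if the parent is cultured alongside. That could blur a subtle effect, but creating a large one would require an unlucky founder or much faster switching.

Spontaneous knob loss could also pass unnoticed, because magnets collect knobless cells too. Knobs matter most under flow, although their loss can reduce surface VAR2CSA and static binding. This requires a deletion to take over the line, which is possible but not the expected outcome.

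The percentage should therefore approximate the true static effect, with 20% of parental meaning roughly an 80% reduction. Any drift would probably exaggerate the defect slightly. For a modest reduction, var2csa transcript levels and a kahrp PCR would check the attribution.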